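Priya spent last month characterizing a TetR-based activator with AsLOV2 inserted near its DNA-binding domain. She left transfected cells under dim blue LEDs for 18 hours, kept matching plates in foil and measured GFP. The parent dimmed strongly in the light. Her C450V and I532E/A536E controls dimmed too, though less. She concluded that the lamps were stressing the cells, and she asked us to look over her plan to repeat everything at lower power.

Make Q513L the dark-state control, and test the activator without AsLOV2, before changing the lamps. The position follows full-length phototropin numbering.

Priya's conclusion assumes that her mutants cannot respond, but both can retain a tenfold or greater response overnight in a strong switch. Cysteine-free domains may still signal through flavin photoreduction, although that explanation is unproven here, and I532E/A536E only partly mimics the lit state. Q513L disrupts the relay from the flavin to the Jα helix. Moving to C450A would simply block the same step as C450V.

She should run all the variants, the parent and the insertion-free activator in light and darkness for the same 18 hours. Using untransfected cells as background, she should calculate (dark − background)/(light − background). If the old mutants respond while the insertion-free protein does not, residual switching is likelier than phototoxicity.

Experience varies among labs, so Q513L must pass its own check. It needs a ratio near one and output resembling the dark parent's, because a dead protein also ignores light.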